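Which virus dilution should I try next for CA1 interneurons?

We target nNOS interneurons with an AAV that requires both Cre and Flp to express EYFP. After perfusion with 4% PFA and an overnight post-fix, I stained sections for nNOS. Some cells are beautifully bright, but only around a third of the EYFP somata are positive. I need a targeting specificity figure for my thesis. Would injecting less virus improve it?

Best answer: Test your fixation before diluting anything. At 4%, PFA can hide nNOS and make accurate targeting look leaky, even while the strongest expressers stay bright.

Prepare fresh tissue with a short fix in 1% PFA, avoiding 4% even during perfusion. Dropping the overnight step alone may be insufficient. Stain both preparations together and compare the percentage of EYFP somata containing nNOS in each mouse. Overlap could roughly double, although evidence is sparse and your antibody may behave differently. Even then, cells with nNOS confined to their processes will go uncounted.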